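Can a measurement repeat perfectly and still depend on an arbitrary choice? To follow fusion between two populations of membrane vesicles, researchers load each with different fluorescent probes. Exchanging the probes can turn a strong signal into a weak one, possibly because proteins transfer dye without fusion. Neither arrangement is necessarily right. In general, replicates cannot test a decision built into all of them.

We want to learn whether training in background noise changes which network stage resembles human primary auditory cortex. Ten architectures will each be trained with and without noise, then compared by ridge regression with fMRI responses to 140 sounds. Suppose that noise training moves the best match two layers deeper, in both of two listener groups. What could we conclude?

The two groups share one definition of a match, so the parts line up like this:

- The probe arrangement corresponds to regression.
- Replicate vesicle preparations correspond to listener groups.
- The apparent extent of fusion corresponds to the two-layer shift.
- Exchanging probes corresponds to using representational similarity analysis (RSA).

Regression can ignore features that cortex lacks, while RSA counts them. We might therefore announce that training relocates a cortical stage when only regression says so. Whether this particular shift survives has to be measured.

Best layers can replicate closely across listeners yet differ substantially between metrics, so assign them by RSA as well, for both training conditions. Convert to relative depth, and compare agreement between metrics with each metric's agreement between groups. Test the training effect under each, using paired signed-rank tests across architectures. If both show deepening but by different amounts, claim only the direction. If just regression shows it, report it as specific to regression.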